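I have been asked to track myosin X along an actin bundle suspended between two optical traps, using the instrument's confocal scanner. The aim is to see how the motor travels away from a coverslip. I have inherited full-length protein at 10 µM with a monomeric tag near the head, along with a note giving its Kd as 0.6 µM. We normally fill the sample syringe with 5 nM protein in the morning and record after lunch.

Those hours in the syringe are what I need to change. About 84% of the chains are paired in the stock, compared with under 2% once a 5 nM solution settles. In between, the excess decays roughly as exp(−k_off·t), so our routine could waste dimers that I already have.

Could they vanish before I load? Possibly, but Kd only fixes a ratio of rates, and borrowing a generic on-rate would give me a guess. Nor does autoinhibition settle it, as I only need a minority to be active. Freshly diluted native myosin X can give plenty of runs without cargo, so a zipper can wait.

I will align the traps and prepare the bundles first, leaving the motor concentrated. Then I will dilute to 5 nM, start a timer and deliver it immediately through the shortest available tubing. Every loading gets a new dilution.

I have no measured dimer lifetime, so I will log runs per micrometer per minute as the sample ages. If a deliberately aged dilution gives fewer runs, that will support carryover from the stock.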